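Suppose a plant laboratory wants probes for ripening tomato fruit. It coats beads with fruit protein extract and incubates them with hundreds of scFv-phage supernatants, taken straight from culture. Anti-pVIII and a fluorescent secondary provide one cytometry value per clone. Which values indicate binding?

Fluorescence is roughly proportional to (specific phage + nonspecific phage) × antibody per phage, counting only bead-bound particles. The nonspecific term grows with titre. Washing first keeps antibody per phage high, so abundant nonbinders look bright. If free phage remain and share limited antibody, labelling per particle should fall as titre rises, offsetting that growth, while binders still load more phage onto beads. Therefore, add anti-pVIII at 1 µg/mL to the unwashed mixture and wash an hour later. This model is unverified, so compare both orders using scFv-free phage dilutions and a known binder.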